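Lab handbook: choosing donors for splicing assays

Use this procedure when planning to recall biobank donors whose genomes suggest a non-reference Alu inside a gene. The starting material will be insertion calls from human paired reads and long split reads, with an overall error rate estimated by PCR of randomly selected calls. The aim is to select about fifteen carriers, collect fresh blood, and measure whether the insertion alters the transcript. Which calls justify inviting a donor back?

The recall list draws only on gene-interrupting calls, a small subset that the random PCR sample barely touches. A low overall error rate does not vouch for them.

1. Mask one library fragment length around reference Alus for paired calls. Pairs there give false insertion support, to judge from inspected alignments rather than counted failures.

2. Require two fragments at each breakpoint for paired calls, pooled over donors, so that both ends have support.

3. Accept long split reads with one fragment across either breakpoint and no Alu mask, because they read through the junction.

4. Merge calls within 100 bp, using split-read coordinates, so that each insertion is listed once.

5. Remove all candidates within 200 bp of a 7SL RNA annotation. These are often false, a conclusion drawn from PCR of gene-interrupting calls without a matched comparison group. Take the coordinates from RepeatMasker's srpRNA class, since the Alu track omits them.

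6. PCR the surviving gene-interrupting candidates in stored DNA as a separate batch, and invite only donors whose insertion is confirmed.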